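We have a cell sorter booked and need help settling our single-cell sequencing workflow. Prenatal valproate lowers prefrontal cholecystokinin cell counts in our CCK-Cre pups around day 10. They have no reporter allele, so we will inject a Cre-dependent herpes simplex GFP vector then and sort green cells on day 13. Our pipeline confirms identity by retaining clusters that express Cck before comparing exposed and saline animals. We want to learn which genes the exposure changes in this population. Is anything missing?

A quick run of that pipeline could report little change because it discarded the most altered cluster. Neurons that recently lost Cck RNA and peptide can still contain Cre, turn green and enter your collection tube.

Establish access in tissue first, because missing sequencing reads say little about Cre protein. Fix exposed and saline littermates on day 10. Stain for Cre with cholecystokinin peptide, and separately with its transcript. In each animal, find the fraction of all Cre-positive cells that lack the marker. If exposure increases it while total Cre counts stay level, affected cells are within reach of your fast vector.

Then sort on GFP and viability, and keep all good-quality neurons regardless of Cck. Annotate marker and transmitter genes afterward, and compare groups by animal. Use injected Cre-negative pups to measure leak and set the gate.

Describe the sample as transduced cells with sufficient Cre between days 10 and 13. Retention rests on limited neonatal evidence, so if your stain shows that Cre is already lost, move the injection earlier.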